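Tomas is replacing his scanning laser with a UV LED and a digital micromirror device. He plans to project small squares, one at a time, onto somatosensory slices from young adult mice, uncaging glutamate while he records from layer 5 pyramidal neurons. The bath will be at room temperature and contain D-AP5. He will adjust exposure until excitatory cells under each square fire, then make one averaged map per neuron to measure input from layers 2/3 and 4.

The plan needs a second map for every neuron, taken with parvalbumin (PV) interneurons silenced. Micromirrors still deliver one-photon uncaging, and the released glutamate reaches PV cells as well as excitatory ones. In this preparation, the resulting inhibition costs standard maps about a third of the upper-layer input seen under silencing. Tomas should expect a similar shortfall, even with well-calibrated exposure.

He should use PV-Cre mice injected 2–4 weeks earlier with Cre-dependent eNpHR3.0, with expression covering all the squares. He also needs a 593 nm source that lights the entire field, independently of the projected pattern. It should come on 7 ms before each UV pulse, stay on until 60 ms afterward, and abolish evoked spikes in labeled PV cells. Light and dark trials should alternate, with identical scoring of excitatory currents.

Only about half of PV cells will express the opsin, so some inhibition will persist. Nor is it settled that silencing gives a more faithful picture of connectivity. He should add the yellow source now and report both maps for each layer.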